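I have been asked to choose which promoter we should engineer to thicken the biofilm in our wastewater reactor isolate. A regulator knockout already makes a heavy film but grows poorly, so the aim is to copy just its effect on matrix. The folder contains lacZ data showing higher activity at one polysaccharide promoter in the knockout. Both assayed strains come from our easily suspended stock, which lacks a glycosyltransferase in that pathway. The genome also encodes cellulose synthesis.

A regulator's effect on a matrix promoter can depend on whether the cell can make that matrix. These readings describe cells with a blocked pathway, while the reactor strain will have a working one. If the increase nearly disappears there, I would be copying a change that hardly occurs in the heavy film. The evidence for such behavior is narrow and its cause unproven, so I need to check our isolate.

First, I will assemble wild type, the regulator knockout, the glycosyltransferase knockout and the double, with an identical reporter. The first two will decide my recommendation.

I will assay them together under the conditions that give the heavy film, because shaken flasks may behave differently. I will collect and homogenize each whole culture and compare aliquots, since clumps can distort readings too. Miller units are 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). If lumps remain, I will lyse thoroughly and normalize every strain to total protein in the assayed lysate.

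Next, I will calculate the regulator's fold effect and absolute effect in each background. A two-way ANOVA on log activity will test, through its interaction term, whether the fold effects differ.

If they agree, this promoter remains a sensible candidate, and the suspended stock can stand in under these conditions. If only the blocked strains show the rise, I will rebuild them to rule out stray mutations. Should it persist, I will record it as background dependent and will not use it to justify the design.

If the intact pair barely differs, I will examine cellulose and other matrix components, using deletions to see what the film requires and reporters in producing cells to see what the regulator changes. The film could need the first polysaccharide even though its transcription hardly moves. The choice of promoter waits for those answers.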